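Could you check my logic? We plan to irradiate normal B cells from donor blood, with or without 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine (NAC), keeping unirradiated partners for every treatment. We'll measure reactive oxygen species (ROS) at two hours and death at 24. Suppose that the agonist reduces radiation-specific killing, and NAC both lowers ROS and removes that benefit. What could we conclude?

Spontaneous death in cultured primary cells is the obvious objection, but your unirradiated partners account for it.

What made me pause is that you infer a mechanism from one blocker. If that blocker also kills by a separate route, the extra deaths look like the removal of a survival pathway. In B-cell precursor leukemia cells, your two compounds do just that: although tolerated singly, they trigger apoptosis together and give a false impression of ROS dependence. Ascorbate is used there instead.

That error requires cells susceptible to the mixture, however, and normal blood B cells are a known exception.

Go ahead with NAC and read the result in the ordinary way. Express protection as the agonist's reduction of radiation-specific killing, and compare it with and without NAC within each donor. If ROS and protection fall together, you can report support for ROS-dependent protection in these cells.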